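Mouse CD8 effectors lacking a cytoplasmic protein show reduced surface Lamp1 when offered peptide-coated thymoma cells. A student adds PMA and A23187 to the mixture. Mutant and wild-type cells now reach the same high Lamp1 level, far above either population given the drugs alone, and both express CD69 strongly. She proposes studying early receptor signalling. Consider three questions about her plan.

Robust degranulation needs integrin-dependent target contact even when drugs bypass the TCR.

1. When does this complicate interpretation? It matters when Lamp1 stays low with drugs and targets, because failed adhesion can then resemble defective fusion.

2. Does that apply here? No. Rescue is complete, including the secretion added by targets, so contact and fusion can both work.

3. What should she do? She should examine proximal TCR signalling as planned. Since laboratories report mixed results with this assay, she should check that rescue repeats in her next culture.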